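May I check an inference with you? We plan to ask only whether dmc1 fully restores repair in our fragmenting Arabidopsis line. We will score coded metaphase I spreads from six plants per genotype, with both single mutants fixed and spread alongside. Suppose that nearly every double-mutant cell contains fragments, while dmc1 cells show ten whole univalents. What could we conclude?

Most people would worry that spreading broke the chromosomes, but your identically handled dmc1 controls would be whole.

You are also scoring early, and early readings can make an unfinished process look successful. Univalents can appear intact, probably through sister cohesion, and then fall apart at anaphase II. That misleads someone who claims rescue from undamaged-looking cells. Your claim would rest on visible fragments, and any concealed breaks would only add to them.

A positive claim of repair would need anaphase II cells and seed set compared with dmc1, but this negative one needs neither. Score metaphase I as intended, using plants as replicates, and report that removing DMC1 does not fully restore repair.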